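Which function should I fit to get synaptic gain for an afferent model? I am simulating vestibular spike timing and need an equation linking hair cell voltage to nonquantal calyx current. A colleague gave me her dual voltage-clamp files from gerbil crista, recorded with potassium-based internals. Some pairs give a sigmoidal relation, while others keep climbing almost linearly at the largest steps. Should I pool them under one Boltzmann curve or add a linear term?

Normally you would pool the amplitudes and choose the better fit, but that could build an electrode fault into your model. After a hair cell seal fails, depolarizing commands can eject pipette K+ onto the calyx, producing graded currents with convincing fast and slow phases.

Sort the blocks first, using the unsubtracted hair cell channel from the sweeps you intend to fit. Require membrane capacity transients on ±10 mV steps near −100 mV, plus nonlinear activation and tail currents on larger steps. Holding voltage over holding current should be above roughly 100 MΩ, although that is only a guide. Missing transients and a straight current-voltage line through zero disqualify a block.

For supporting evidence, see whether the calyx jumps equally at onset and offset, and whether its slow time constant falls within about 10% of that from its own +10 mV step. Both point to the artifact.

Screen the sigmoidal pairs as well as the linear ones, and drop anything without a presynaptic record. Then fit the survivors against voltage corrected for series resistance. Add a linear term only if they still need it.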